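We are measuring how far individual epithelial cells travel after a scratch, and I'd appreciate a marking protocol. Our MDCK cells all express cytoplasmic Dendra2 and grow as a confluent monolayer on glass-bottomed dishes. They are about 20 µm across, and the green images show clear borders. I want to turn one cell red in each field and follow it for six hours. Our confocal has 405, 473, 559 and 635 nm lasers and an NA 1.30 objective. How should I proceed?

Red cells in images like these arise when violet light permanently switches some of their Dendra2 from green to red. The switched protein spreads through the cytoplasm and identifies the cell until it is degraded or diluted.

The 405 nm beam converts protein above and below the focus as well. That causes trouble in tissue where labeled cells are stacked, and there it is worth confining conversion by priming with weak 473 nm light alongside strong 635 nm light. Your cells form a monolayer, with glass beneath and medium above. The out-of-focus light has no other layer to mark, so ordinary 405 nm conversion is the right choice.

1. Keep the dish at its normal temperature and pH. Find a cell using dim 473 nm light, and record green and red baseline images.
2. Focus midway through the cell and draw a circle about 5 µm across at its center, well clear of adjacent cells.
3. Scan that circle with low 405 nm power in brief bouts. Check the red signal with 559 nm excitation after each one.
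4. Stop as soon as the cell is easy to recognize. Use a spare dish to find the smallest dose that remains visible after six hours, since excess violet light can harm cells.
5. Let the red protein spread, and confirm that it fills just one cell outline. If an adjacent cell is red, use a smaller or better centered circle next time.
6. Record both channels about every ten minutes with gentle illumination, keeping the settings constant.
7. Track the center of each red cell and add up its displacements to obtain path length. Check that marked cells look and move like unmarked ones nearby.

Any conversion above or below the focal plane within your chosen cell simply adds useful signal.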